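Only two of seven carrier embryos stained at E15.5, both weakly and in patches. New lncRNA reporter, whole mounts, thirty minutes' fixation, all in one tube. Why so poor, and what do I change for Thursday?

My best bet is poor substrate penetration, because by E15.5 the skin largely keeps X-gal out. Low lncRNA expression and crowding in one tube would make that worse. Thirty minutes is unlikely to have overfixed them.

For Thursday:

- Bisect the embryos or dissect out the organs, then fix for 30 to 45 minutes in cold 0.2% glutaraldehyde, rocking in separate wells.
- Wash three times with 0.02% NP-40, 0.01% deoxycholate and 2 mM magnesium chloride.
- Use fresh stain with 1 mg/ml X-gal, pH 7.5, at 37°C for 24 to 48 hours.
- Include a wild-type littermate and a known lacZ positive.

Blue cut surfaces implicate penetration, while a pale positive control implicates reagents or fixation. If only the carriers stay pale, recheck genotypes, then try cryosections and lacZ RT-qPCR.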